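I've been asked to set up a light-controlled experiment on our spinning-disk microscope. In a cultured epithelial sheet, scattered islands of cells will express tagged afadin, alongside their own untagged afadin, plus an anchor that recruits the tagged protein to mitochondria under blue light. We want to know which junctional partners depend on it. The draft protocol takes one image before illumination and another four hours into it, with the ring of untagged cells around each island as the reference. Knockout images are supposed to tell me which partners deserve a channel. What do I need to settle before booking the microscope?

The usual approach is to divide the endpoint signal by that of the neighbors, but this hides any response that the neighbors share or that is over before the endpoint. In fly pupal wings, rapidly trapping tagged Dishevelled sends Prickle into the cytoplasm even with untagged Dishevelled present. Untagged cells on the distal side respond too, while proximal ones do not. Null clones show no release, and after protease cleavage Prickle is back at membranes within an hour, though spotty and unpolarized. Afadin in culture may do none of this, but the draft protocol couldn't tell me.

1. I'll find illumination that clears tagged afadin from junctions quickly, and confirm the clearance by imaging. Early sampling matters most, so the clock starts there.
2. I'll image beforehand, immediately after clearance and an hour later, keeping the trap engaged. Sister dishes fixed at those times will cover partners I can't follow live.
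3. I'll examine several partners, including ones that look normal in the knockout. In the wing, Diego stays at membranes and Flamingo loses polarity only at the later time, so one marker or one time would mislead.
4. I'll include unilluminated mosaics, illuminated cells without the anchor, and illuminated cells with the anchor but no tagged afadin.
5. I'll measure cytoplasmic signal in a fixed-size circle clear of membranes, first inside each island and then cell by cell outward on each side. I'll average each position per dish and keep the sides separate, since pooling would dilute a one-sided response.
6. If a partner moves inside the islands, I won't count endogenous afadin as a rescue. Should we need protection, extra untagged afadin is worth a try, though it could fail as well.

I'm booking the early time course first. If the surrounding ring responds, my reference will come from beyond the affected cells or from separate dishes.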